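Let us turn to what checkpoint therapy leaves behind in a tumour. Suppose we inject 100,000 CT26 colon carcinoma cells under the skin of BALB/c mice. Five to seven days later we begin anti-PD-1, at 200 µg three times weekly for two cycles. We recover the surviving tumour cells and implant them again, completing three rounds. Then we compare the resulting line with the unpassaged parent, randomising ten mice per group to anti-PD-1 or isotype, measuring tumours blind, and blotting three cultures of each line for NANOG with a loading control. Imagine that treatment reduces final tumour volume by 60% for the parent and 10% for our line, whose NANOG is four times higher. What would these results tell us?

If I ended up misreading this, I would look first at how the line was made. The isotype groups control the final comparison, but the parent never experienced three rounds of engraftment, host immunity and recovery in culture. Could those steps alone have produced the change?

They could contribute, since untreated mice also exert immune selection. To explain everything, though, they would have to remove most of the drug response and quadruple NANOG. CT26 is already a well-established transplantable line that grows readily in BALB/c mice, whereas a treatment that cuts tumour volume by 60% gives resistant cells a substantial extra advantage in every round. I therefore think therapy is the likelier main driver, although only a line passaged alongside with isotype would measure its share.

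I could also go wrong by treating NANOG as the cause. It might simply accompany another selected trait, such as poor antigen presentation, and the blot would look identical.

I would conclude that passage under anti-PD-1 has produced a largely resistant line with elevated NANOG, probably through treatment-driven immune selection. I would include the isotype-passaged line before claiming that the change is specific to therapy, and test whether NANOG knockdown restores sensitivity before calling it the mechanism.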